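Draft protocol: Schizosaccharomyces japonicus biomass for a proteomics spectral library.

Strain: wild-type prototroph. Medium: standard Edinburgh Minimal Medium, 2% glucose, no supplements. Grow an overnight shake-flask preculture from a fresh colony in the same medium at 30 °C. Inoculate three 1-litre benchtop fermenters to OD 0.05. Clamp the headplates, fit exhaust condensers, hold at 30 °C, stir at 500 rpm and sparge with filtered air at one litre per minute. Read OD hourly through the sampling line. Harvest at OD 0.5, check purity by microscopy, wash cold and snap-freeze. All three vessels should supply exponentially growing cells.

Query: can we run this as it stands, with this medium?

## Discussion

Does a medium designed for S. pombe cover this relative? Edinburgh Minimal Medium supplies glucose, ammonium, salts, trace elements and vitamins. S. japonicus prototrophs can grow in it, and your strain has no auxotrophy to supplement. The preculture uses the same medium, so inoculation brings no nutritional downshift.

Does its unusual metabolism matter? S. japonicus respires very little and relies on fermentation even in air. That lowers its yield on glucose. But 2 percent glucose is ample for OD 0.5. Ethanol and acid should stay modest at that density, and the medium has some buffering. The species also grows well in air, so I see no need to exclude oxygen.

What changes between flask and fermenter? Sparging strips carbon dioxide, which cells need as bicarbonate for biosynthesis. A dilute culture could therefore lag. Still, one vessel volume per minute is ordinary aeration, and the inoculum is already fermenting. I would expect a delay at most. You harvest by density, so a delay would not spoil the sample. Stirring at 500 rpm should not harm walled yeast, and the condensers limit evaporation.

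Could the cells turn into hyphae and distort the readings? This species can switch under nutritional stress or DNA damage. A short, glucose-rich liquid culture at 30 °C gives it little reason to. Your microscopy would reveal it anyway.

Will all three vessels be exponential at harvest? Going from 0.05 to 0.5 takes a little over three doublings. That should allow recovery from the overnight culture while staying well short of saturation. The hourly readings will show the growth rate in each vessel.

I find no likely failure here, and I am reasonably sure of that. Yes, run the protocol as it stands, with unsupplemented medium.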